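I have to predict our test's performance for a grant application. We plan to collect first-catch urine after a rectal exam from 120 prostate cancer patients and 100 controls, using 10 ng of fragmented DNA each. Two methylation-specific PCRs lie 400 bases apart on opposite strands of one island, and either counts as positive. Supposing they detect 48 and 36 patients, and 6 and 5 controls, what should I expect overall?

It would be easy to write down 48, since both assays read the same biological event. But they read it from different members of a very small population of molecules. Under those conditions, a miss by one test says less about the other than their shared biology suggests.

These sites will often be on separate fragments, and after conversion they use separate strands anyway. Assuming that the 36 fall within the 48 would understate our sensitivity and flatter our specificity. In urine this scarce, paired assays often detect substantially different patients even after an exam. Sampling is probably why, though that isn't settled.

I'll take independence as my starting point: 48 + 36 − (48 × 36)/120 is about 70. Men who shed more tumor DNA will tend to be positive in both, so I'll keep 0.7 of the gain over 48. That gives about 63 patients, or 53% sensitivity, with 70 still plausible.

False positives gather in the same way. For controls, 6 + 5 − 0.3 is 10.7, which discounts to about 9, so specificity falls from 94% to about 91%.

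The discount is an empirical guess on slender evidence, and a given pair can be largely redundant or effectively independent. I'll quote 53% and 91% as provisional, and budget a pilot on patient urine to measure both combined counts.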